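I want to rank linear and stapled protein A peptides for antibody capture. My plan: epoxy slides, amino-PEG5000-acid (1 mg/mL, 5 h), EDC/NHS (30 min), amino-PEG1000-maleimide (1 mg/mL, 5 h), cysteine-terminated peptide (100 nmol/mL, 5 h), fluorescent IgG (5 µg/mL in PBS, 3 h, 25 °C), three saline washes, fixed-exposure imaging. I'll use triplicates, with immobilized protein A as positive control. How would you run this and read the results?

The amino-PEG opens the epoxides and leaves a hydrated layer ending in acid groups. EDC/NHS joins the second PEG to those, and its maleimide holds each peptide by the cysteine. Fluorescence after washing then reports how much IgG each surface captures and retains.

Could the IgG simply stick to the coated glass? To spoil the ranking, that binding would have to rival specific capture or differ between peptides. PEG resists protein adsorption, 5 µg/mL IgG is only about 33 nM, and every peptide sits on the same linker. I'd expect a low, shared background that leaves the order intact, so I'd run your plan.

Couple the first PEG at about pH 8.5–9, activate with fresh EDC/NHS in MES at pH 5–6, and do the maleimide steps near pH 7, using freshly dissolved, reduced peptide. Quench leftover maleimide with cysteine. Put linear and stapled peptides on the same slides, keep the spots from drying, and time the three washes identically. Choose an exposure that leaves the brightest spots, probably protein A, below saturation.

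For each spot, subtract the signal from the surrounding coated surface, express the remainder relative to protein A, and rank the triplicate means. A stapled peptide that beats its linear partner by clearly more than the replicate scatter is the better capture ligand under these conditions. Treat differences within that scatter as ties.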